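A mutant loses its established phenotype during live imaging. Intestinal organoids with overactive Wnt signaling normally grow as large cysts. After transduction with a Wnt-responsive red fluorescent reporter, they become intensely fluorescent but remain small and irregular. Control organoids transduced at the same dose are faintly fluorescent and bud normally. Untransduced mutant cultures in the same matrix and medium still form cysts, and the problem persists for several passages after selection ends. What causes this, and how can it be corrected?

The likeliest cause is toxicity from excess red fluorescent protein. Overactive Wnt signaling drives the reporter continuously, so mutants accumulate far more protein than controls given the same viral dose. Persistence over several passages argues against transient transduction or selection stress.

There are three possibilities to separate:

1. The protein may be burdening cells or aggregating, as some red proteins do. Look for bright puncta and check whether sorted dim cells regain cystic growth. Rederive the line at a multiplicity of infection of about 0.3 or less, using a weaker or destabilized reporter with a well-tolerated monomeric fluorophore.

2. Imaging may be damaging the brightest cells. If a transduced sister culture that is never imaged forms cysts, reduce the light intensity, number of optical sections and imaging frequency.

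3. Multiple copies of the reporter's TCF sites may compete for TCF and beta-catenin. Suspect this if the construct still impairs growth without its fluorophore and endogenous Axin2 falls. A single-copy reporter should help.

Start with the unimaged culture and dim sort, adding 10 µM Y-27632 after dissociation. Before using any rescued line, confirm its genotype, cyst formation and Wnt target expression, because dim cells may simply have weaker signaling or a silenced reporter. If no version is tolerated, measure Axin2 by qPCR or RNA in situ hybridization in untransduced organoids.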